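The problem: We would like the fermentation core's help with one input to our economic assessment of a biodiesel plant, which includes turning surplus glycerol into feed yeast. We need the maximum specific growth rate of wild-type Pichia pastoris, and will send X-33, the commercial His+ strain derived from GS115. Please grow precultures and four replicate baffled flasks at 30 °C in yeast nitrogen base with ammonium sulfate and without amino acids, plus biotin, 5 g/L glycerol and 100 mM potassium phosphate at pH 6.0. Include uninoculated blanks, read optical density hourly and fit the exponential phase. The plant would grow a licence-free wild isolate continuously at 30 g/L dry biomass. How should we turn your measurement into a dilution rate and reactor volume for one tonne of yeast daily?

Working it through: At steady state, growth rate equals dilution rate, D. One tonne of dry yeast daily is 41.7 kg per hour, which at 30 g/L requires 1.39 cubic metres of outflow hourly. Working volume is therefore 1.39 divided by D, and any error in growth rate passes directly into plant size.

The flask method offers few grounds for concern. Phosphate should restrain acidification during early growth, baffles and modest glycerol should allow an oxygen-sufficient exponential phase, and hourly readings suit a doubling time of a few hours. Omitting amino acids is reasonable for a His+ strain and resembles industrial medium.

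The strain is less secure. The request treats X-33 as wild type, but its parent GS115 is known to have come from chemical mutagenesis. Restoring histidine prototrophy does not undo other mutations, or guarantee wild-type growth in minimal medium. The plant would use a different isolate anyway. Four replicates could thus give a precise rate for the wrong organism, with nothing in the experiment revealing it. A slower X-33 is a plausible risk, although the size and direction of any difference are uncertain. If it grew a quarter more slowly, the calculated reactor would be a third too large. Four parallel flasks of the intended isolate would settle this cheaply.

Operation must also sit below washout, and about 70 percent of the maximum rate is a reasonable design choice. An illustrative maximum of 0.25 per hour gives D of 0.175 per hour and about 8 cubic metres of liquid, or roughly 11 of vessel. Typical glycerol yields then imply an oxygen demand near 120 mmol per litre hourly. That is achievable industrially but substantial, so the volume holds only if the costed aeration can supply it.

The arithmetic is firm, while X-33's suitability as a proxy is doubtful. The core should run the protocol with the licence-free production isolate alongside X-33, set D at 0.7 times that isolate's maximum rate, and report working volume in cubic metres as approximately 2 divided by that maximum.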